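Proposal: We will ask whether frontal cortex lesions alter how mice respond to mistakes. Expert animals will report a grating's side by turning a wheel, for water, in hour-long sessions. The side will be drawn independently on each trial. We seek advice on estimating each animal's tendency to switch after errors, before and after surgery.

Review: Learnable stimulus sequences are no concern, since the draws are independent. I would ask instead whether one estimate per animal spans different kinds of behaviour. Merging parts that respond differently weakens or cancels the effect in any one of them. In a rubber hand illusion, a wrong-sided hand lowers ownership while duplicated touch stays high, so averaging the ratings can hide the change.

Here the parts are engaged trials and spells of ignoring the grating and favouring one side. Experts otherwise err rarely, so those spells supply disproportionate errors, and pooling can turn switching into apparent repetition. A lesion that merely increased disengagement could seem to cause perseveration.

Make a latent-state model the primary analysis. Fit a hidden Markov model with a logistic choice rule per state (a GLM-HMM), comparing one to four states on held-out sessions. Estimate error weights over seven lags separately for engaged and disengaged trials, before and after surgery. Within the engaged set, check for residual contamination: positive weights that barely decay, and repetition rising over consecutive errors.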